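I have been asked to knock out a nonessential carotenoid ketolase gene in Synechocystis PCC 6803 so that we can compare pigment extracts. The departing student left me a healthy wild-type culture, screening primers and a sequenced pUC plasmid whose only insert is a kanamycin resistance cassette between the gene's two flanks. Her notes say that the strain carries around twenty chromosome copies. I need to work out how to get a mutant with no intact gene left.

Twenty copies makes me think of the difficulty with inducible Cas9 in this organism. There, leak kills transformants, but turning expression down too far leaves too little nuclease to edit every chromosome. That is when I would want Ptrc with its leader and riboswitch B, plus a way to cure the vector afterward.

My plasmid, though, carries only a resistance cassette and flanking DNA. It makes no nuclease, so I have no expression level to balance. Homologous recombination will insert the cassette, and antibiotic selection will favor cells with more mutant copies. The pUC backbone does not replicate in Synechocystis, so it needs no curing step.

I will use ordinary natural transformation, let the cells recover without antibiotic, and select on kanamycin alongside a no-DNA control. Then I will restreak several colonies on increasing kanamycin concentrations. I will check both insertion junctions by PCR and keep restreaking until the wild-type product is undetectable, using parental DNA as a positive control. Once independent clones pass, I can extract pigments.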